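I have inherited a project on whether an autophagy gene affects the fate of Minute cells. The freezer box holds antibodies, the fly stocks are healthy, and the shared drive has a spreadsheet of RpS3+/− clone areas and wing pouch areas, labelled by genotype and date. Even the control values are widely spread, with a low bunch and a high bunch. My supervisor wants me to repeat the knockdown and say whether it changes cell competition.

Two bunches among control siblings make me wonder who was dissected. There is no column for sex, and Minute cells cover considerably less of the pouch in males. If the bunches are about equal in size, the low one is probably male, but I need sexed larvae to confirm that.

Simply adding unsexed discs would leave the problem in place. Their mean is pM + (1 − p)F, where p is the proportion of males and M and F are the male and female means. Any difference in p between genotypes could pass for rescue or enhancement.

So I will sex every larva first and analyse two separate sets, drawing brothers and sisters from the same vial. Each heat shock needs controls of each sex, because batches differ as well. Coverage will be loser area over pouch area.

I also need a direct measure of death. I will take stacks right down to the basal surface, where dying cells tend to sit, and score the apoptotic fraction of losers in clone centres and within 8 µm of winners. I expect similar border death in both sexes and across batches. If knockdown lowers coverage but leaves border death alone, I will suspect growth. If border death falls, I should not insist that coverage rise.

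Could our X-linked FLP be inducing unequally? That is unlikely to explain the gap, which persists with autosomal hs-FLP and is absent from neutral clones. I can run both if doubts remain. My Xrp1 rescue control must stay split by sex too, since it retains the gap.

This pattern rests on one laboratory's work and has no known mechanism. I will measure it myself and write "lower coverage in males", without claiming fiercer competition. I won't extend it to other tissues or to Myc, where the direction is reportedly reversed.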